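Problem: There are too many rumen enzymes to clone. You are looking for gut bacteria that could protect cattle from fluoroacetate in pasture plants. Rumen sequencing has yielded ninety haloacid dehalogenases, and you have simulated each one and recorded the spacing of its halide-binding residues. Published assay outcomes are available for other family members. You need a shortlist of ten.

Remedy: Leave the spacings out of the decision. Tight pockets occur with and without defluorination, which depends partly on distant residues such as the C-terminal tail, and clade membership is unreliable too. Align your candidates end to end with assayed positives and negatives, one-hot encode the variable columns, and train a random forest on the known outcomes. If it predicts withheld sequence clusters well, clone eight dissimilar high scorers and two lower ones. Support for this ranking is still limited, so measure fluoride release from all ten.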